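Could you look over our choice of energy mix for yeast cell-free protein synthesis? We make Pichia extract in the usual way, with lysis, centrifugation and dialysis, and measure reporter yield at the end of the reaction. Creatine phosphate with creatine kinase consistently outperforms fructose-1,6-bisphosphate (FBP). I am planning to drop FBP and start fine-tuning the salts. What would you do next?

The dialysis step catches my eye. It probably drains away small molecules that glycolysis needs, penalising FBP but not your self-sufficient kinase mix. Before dropping FBP, prepare new extract and keep a portion with no desalting at all. Compare both sources in crude and dialysed portions, starting at 20 mM with 35% extract and a single reporter.

In crude Pichia extract, FBP can deliver roughly double the creatine phosphate yield, though evidence is sparse enough to make your own check essential. Replacing NAD and phosphate apparently does not reproduce this benefit, and NAD can make crude extract less productive.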